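Dear Mira,

Weeks after receiving a sensitive calcium indicator in its dentate gyrus, a mouse may begin having seizures. Strong expression makes the neurons easier to excite, possibly through calcium buffering, so the experimenter records activity partly caused by the recording tool.

Cell biologists meet a quieter version. Their marker for the lipid PI3P occupies that lipid and breaks up the central recycling compartment. Cargo still exits on schedule, apparently by a more direct route. In each case, observing has changed the subject, and routine checks can miss it.

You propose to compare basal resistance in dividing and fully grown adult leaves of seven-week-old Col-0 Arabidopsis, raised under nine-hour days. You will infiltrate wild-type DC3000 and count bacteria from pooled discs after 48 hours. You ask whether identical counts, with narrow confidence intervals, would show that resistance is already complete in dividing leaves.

Your measurement also depends on an intruder, and precision cannot remove a change that the intruder causes. The bacterium stands where the indicator and marker stood, and its count could be as falsely comforting as that punctual cargo. If it disarms mature leaves, you will overlook resistance gained with age.

Indeed, wild-type DC3000 can grow equally in both, while a coronatine-deficient mutant grows more in young leaves. The likely explanation is that coronatine restrains salicylic acid defenses. Other groups have had mixed results, so test it on your plants.

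You cannot have a bacteria-free count, so request an existing mutant and its parent. Infiltrate each at OD600 0.0002, confirm equal inocula, and run three experiments. Make the mutant your primary comparison, and test whether the age effect depends on strain.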